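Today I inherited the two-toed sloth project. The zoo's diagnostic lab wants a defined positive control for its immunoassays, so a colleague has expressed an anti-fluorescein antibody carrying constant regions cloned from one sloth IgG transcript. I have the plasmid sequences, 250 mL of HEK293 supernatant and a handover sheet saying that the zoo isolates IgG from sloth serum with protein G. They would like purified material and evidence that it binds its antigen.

The handover sheet tells me about a polyclonal pool, which may include several subclasses. My supernatant contains one Fc, and copying the serum method could make me discard protein A for no reason. Black flying fox IgG1 is the warning here: the recombinant purifies on both resins although flying fox serum favours protein G. That tells me to examine my own construct, without promising anything about sloths.

First I will identify the cloned subclass as far as the annotation allows and look for binding information specific to it.

If there is none, I will align the Fc with human IgG1 and mark the residues at the CH2–CH3 junction that touch protein A and protein G in the known complex structures. A mostly conserved footprint earns that resin a trial, even with a few substitutions. If both qualify, I will begin with A, which usually elutes at pH 3.0 against 2.7 for G.

The alignment is only a prediction, so I will run a small clarified aliquot, well below column capacity. For protein A, I can borrow the bat conditions: a wash of 25 mM Tris, 25 mM NaCl, pH 7.4, and elution in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. The eluate gets neutralised at once and moved into PBS.

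Then I will compare heavy chain in the load, flow-through and eluate. Unbound light chain alone means little, since cells can secrete it in excess. Plenty of intact antibody in the flow-through would send me to protein G. Otherwise I scale up.

The product should show reduced bands around 50 and 25 kDa and a size-exclusion peak close to human IgG1. Last comes a fluorescein-conjugate ELISA, with a secondary I have first shown to recognise this construct, so that poor detection is not mistaken for damaged antibody.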